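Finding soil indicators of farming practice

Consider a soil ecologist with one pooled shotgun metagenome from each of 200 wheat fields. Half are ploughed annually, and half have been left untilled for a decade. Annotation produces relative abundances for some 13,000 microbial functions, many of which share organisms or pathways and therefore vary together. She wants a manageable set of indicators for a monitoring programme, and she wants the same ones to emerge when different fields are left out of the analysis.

A consensus list gives every data split a veto. Because correlated functions trade places in a ranking, the measure used to rank them can determine whether any escape that veto. SHAP is an attractive choice on theoretical grounds, yet it can produce a small or empty consensus where averaged Gini importance preserves a useful one. Accuracy may be alike under both and so offers no warning.

Begin with ten train/test partitions of the fields. Grow 20 random forests per training set, varying the seed and the held-out validation subset. A node's impurity is 2p(1−p), with p the proportion of untilled fields, and a function's Gini importance is the sum of the sample-weighted impurity reductions it produces. Normalize each forest's importances and take the mean of the 20.

Next, plot these means in decreasing order and draw a chord from first to last. Retain the functions preceding the knee, where the curve lies farthest beneath the chord. A fixed quota is unsuitable because the appropriate number may be ten or a thousand. Refit on the retained functions for up to five rounds, expecting the largest cut in the first and little change after the second. At each round, store the median AUC and the functions retained by all partitions, by eight or more, and by any.

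The round with the highest median AUC is only a starting choice. If ploughed and untilled soils differ sharply, a few functions will classify them even after many good indicators have been pruned. A very short list should send the analyst back to earlier rounds.

Finally, verify that the consensus stabilizes as partitions are added, and that test AUC is good and not appreciably below the full model's. Selection and round choice flatter the AUCs involved, so confirm the indicators in new fields.

Gini's advantage concerns repeatability alone, and may not extend to mixed categorical and continuous predictors because it favors many-valued features. Results also vary among laboratories, so test both metrics' selection frequencies on your own partitions.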